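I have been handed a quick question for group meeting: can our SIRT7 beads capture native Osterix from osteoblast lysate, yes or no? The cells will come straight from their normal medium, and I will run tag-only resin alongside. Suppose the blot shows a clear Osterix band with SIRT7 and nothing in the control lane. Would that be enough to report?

I would worry about a faint or missing band, because SIRT7 beads recover little endogenous Osterix from MC3T3-E1 cells that have not had nicotinamide before harvest. Dismissing the interaction on that basis would be a mistake.

Here, though, I would have a clear band and a clean control. Under-detection can hide binding, but it cannot manufacture a specific signal, and nobody is asking how much binds. There would be no need to repeat with pretreated cells. I would show both lanes and answer yes.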